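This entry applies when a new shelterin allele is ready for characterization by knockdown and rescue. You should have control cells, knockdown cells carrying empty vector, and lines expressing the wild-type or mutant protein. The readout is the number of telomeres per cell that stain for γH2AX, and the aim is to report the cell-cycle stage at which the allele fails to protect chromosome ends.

1. Fix untreated cells from every line and score 45 interphase nuclei. Never let briefly arrested metaphases stand in for these. That shortcut relies on mitotic deprotection taking about four hours, and a single TRF2 substitution appears able to hasten it.
2. Score 15 spreads after 2 h and 30 after 24 h in 100 ng/mL colcemid, to capture early and late damage. Run all three assays in three biological replicates.
3. Confirm that knockdown increases nuclear foci and wild type reverses this. Otherwise, clean nuclei tell you nothing.
4. Calculate mutant mean minus wild-type rescue mean for each assay and replicate. Detection differs between nuclei and spreads, so never subtract across them.
5. Read the nuclear result first. An excess there means that early metaphase foci may be inherited. Without one, a 2 h excess indicates accelerated mitotic deprotection, while an excess confined to 24 h means that prolonged arrest is still required.
6. Judge the normal arrest response from control cells, because overexpressed TRF2 suppresses it.
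7. If exact onset matters, add G2 scoring and shorter arrests, since unstaged nuclei can hide a late-G2 defect.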